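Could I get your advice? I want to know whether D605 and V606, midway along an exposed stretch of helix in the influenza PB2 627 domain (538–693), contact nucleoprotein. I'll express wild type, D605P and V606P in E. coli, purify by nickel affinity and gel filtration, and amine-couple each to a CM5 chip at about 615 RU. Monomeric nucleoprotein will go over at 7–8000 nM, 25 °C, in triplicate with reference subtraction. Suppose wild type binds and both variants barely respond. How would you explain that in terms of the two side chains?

The tempting explanation is that D605 supplies a salt bridge or hydrogen bond and V606 a hydrophobic contact. But proline does more than remove those side chains. It lacks the backbone NH needed for helical hydrogen bonding, and its ring clashes with the preceding turn. Midway along a helix, it typically costs roughly 3 kcal/mol and causes kinking or local unwinding, even at an exposed position. That is enough to displace neighbouring contact residues or destabilise a small domain. Both variants could therefore lose binding even if neither side chain touches nucleoprotein. Soluble expression and a normal gel filtration peak wouldn't exclude local distortion.

Immobilisation could compound this. Amine coupling usually involves acidic, low-salt buffer and attachment through lysines, and any regeneration adds further stress. A destabilised variant may tolerate these less well than wild type. Matching 615 RU matches mass rather than functional protein, and reference subtraction can't correct that. This is probably secondary to the proline effect, but pushes in the same direction.

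I wouldn't explain the result in terms of the two side chains. It would show that prolines here impair binding, most likely by disrupting the helix, leaving direct contact unresolved. Make D605A and V606A, which should preserve the helix, plus an alanine substitution at a distant exposed position as a control. Compare circular dichroism spectra and melting temperatures, or ideally NMR fingerprints, particularly since V606 may help pack the helix. Then repeat the binding with gentle tag capture. Loss of binding in a well-folded alanine variant would support a contact role, while retained binding would point to the proline's backbone effect.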